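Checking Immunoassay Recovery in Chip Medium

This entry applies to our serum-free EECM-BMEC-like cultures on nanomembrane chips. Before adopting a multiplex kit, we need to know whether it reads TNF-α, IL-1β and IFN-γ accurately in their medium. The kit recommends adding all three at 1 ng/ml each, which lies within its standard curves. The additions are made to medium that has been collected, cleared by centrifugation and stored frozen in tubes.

Cytokine injury requires living cells to be exposed. On these chips, overnight mixtures can cause cell loss at only 50 to 100 pg/ml each, so live stimulation is titrated from 1 pg/ml. This spike never touches a monolayer, so follow the kit.

1. Spike at 1 ng/ml, because that falls within the calibrated range.
2. Assay a matching unspiked aliquot to account for cytokine already present.
3. Calculate percent recovery as 100 × (spiked − unspiked)/added, and compare it with the kit's limits to detect interference from the medium.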